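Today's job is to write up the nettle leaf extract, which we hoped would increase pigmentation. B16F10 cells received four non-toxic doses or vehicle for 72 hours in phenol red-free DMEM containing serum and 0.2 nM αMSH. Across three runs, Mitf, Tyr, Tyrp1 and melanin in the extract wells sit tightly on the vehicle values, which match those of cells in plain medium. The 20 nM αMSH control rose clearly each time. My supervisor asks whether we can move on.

Flat readings arise either when an extract does nothing or when it only amplifies keratinocyte signals that a monoculture lacks. A good positive control cannot separate those cases, so hormone-free wells would need a retest with a little αMSH. But our treatment medium already contained 0.2 nM, and that amount left the vehicle wells at baseline. The extract had a signal to amplify and room to show it. I will report the ordinary comparison with vehicle, state that there was no stimulation at these doses in this medium, and move on.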